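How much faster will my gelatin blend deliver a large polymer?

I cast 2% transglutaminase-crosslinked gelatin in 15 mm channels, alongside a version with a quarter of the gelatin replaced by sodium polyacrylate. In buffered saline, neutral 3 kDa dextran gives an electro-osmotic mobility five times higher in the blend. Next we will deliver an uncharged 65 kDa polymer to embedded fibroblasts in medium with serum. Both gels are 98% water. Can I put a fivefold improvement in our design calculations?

You need a measurement near 65 kDa first. Reusing the factor of five assumes that size affects both gels equally, and even at 2% solids it can affect them in opposite directions. With recipes like yours, going from a few kDa to around 70 kDa may halve mobility in plain gelatin and raise it by half in the blend. Your real advantage could be about three times your estimate.

Gelatin probably sieves large molecules. Polyacrylate may disrupt crosslinking and open wider paths, with large molecules excluded from the slow, narrow ones. These explanations are unconfirmed and labs' results are mixed, so test your own gels as follows.

1. Run neutral 3, 10 and 70 kDa dextrans in both recipes, using at least three channels for each. This step matters most.
2. Work in your fibroblast medium. Serum-containing medium can cut mobility in gelatin by a third or more compared with saline.
3. Measure each gel's resistance R, since gelatin raises it and polyacrylate lowers it. At current I, the field is E = IR/L, with L = 0.015 m.
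4. Track each front with the field on, then equally long with it off to estimate diffusion. Calculate μ = (v_on − v_off)/E.
5. Plot μ against size and give a separate blend-to-plain ratio at each size.
6. For each gel, calculate S = μ_70/μ_3. Then ratio_70 = ratio_3 × S_blend/S_plain. One ratio serves both sizes only if the two S values agree within error.
7. Recheck resistance during long runs, because a rise may mean that polyacrylate is escaping.

If the largest dextran runs fastest, check it for residual charge, but don't dismiss the result as an artifact. Wherever mobility varies with size, call it tracer transport rather than fluid velocity. Base your design on the 70 kDa values, and remeasure if you alter the density or crosslinking.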